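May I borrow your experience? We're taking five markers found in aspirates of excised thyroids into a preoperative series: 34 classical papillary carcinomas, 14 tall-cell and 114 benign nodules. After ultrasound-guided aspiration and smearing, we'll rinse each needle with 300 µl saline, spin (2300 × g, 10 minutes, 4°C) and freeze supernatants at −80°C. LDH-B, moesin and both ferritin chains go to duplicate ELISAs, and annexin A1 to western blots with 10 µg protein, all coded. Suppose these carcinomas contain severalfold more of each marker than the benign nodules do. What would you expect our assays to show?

All five markers begin mainly inside cells. Smearing removes most of the aspirate, and the spin pellets intact cells from the rinse, so the assays see only protein already released. That would defeat the method if nearly all cells stayed intact. However, needle cutting and suction rupture cells and collect tissue fluid, and these are abundant, largely soluble proteins. Some moesin and annexin A1 will leave with membranes, but a measurable share should remain. If roughly a few microlitres stay in the needle, the rinse dilutes them about a hundredfold, which should mainly endanger sparse samples.

Preoperative aspirates also come from a perfused gland, so they can contain more blood than those from excised tissue. Blood adds LDH-B and ferritin, particularly after haemolysis, while albumin and haemoglobin occupy part of the 10 µg blot load. To erase a severalfold difference, this contribution would have to dominate the nodule signal or differ strongly between diagnoses. That is plausible in very bloody samples, but less so across the series. Isotonic saline and spinning before freezing remove most blood cells intact, and carcinomas are being compared with benign nodules collected in the same way.

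Finally, each ELISA concentration reflects how much material remained in the needle. This will add considerable scatter, although probably too little to hide severalfold differences between 48 carcinomas and 114 benign nodules. Recording total protein and haemoglobin will help identify poor rinses.

The likeliest result is higher marker levels in both carcinoma groups, with stronger annexin A1 bands and higher ELISA values, but with overlap between individuals and smaller contrasts than in tissue. The ferritin chains are the least secure, because old haemorrhage and macrophages in benign nodules can add free ferritin to the fluid. Diagnostic cut-offs must be established from these rinses themselves.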